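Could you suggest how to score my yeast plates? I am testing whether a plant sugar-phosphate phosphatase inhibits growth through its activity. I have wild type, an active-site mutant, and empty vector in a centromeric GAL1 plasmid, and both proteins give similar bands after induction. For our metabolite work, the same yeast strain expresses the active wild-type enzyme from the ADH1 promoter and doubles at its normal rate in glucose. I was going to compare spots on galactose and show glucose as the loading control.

Your plan is appropriate. Glucose becomes an experimental condition when an enzyme is so potent that leak from repressed GAL1 inhibits growth. With such enzymes, full induction may also make a slightly active mutant inhibitory and conceal the difference. Your cells, however, grow normally with active enzyme expressed from ADH1, which supplies far more than repressed GAL1 does. Leak will therefore be harmless, and glucose can serve as your loading control.

Bring cultures from independent transformants to an OD600 of 1.0 and make a fivefold series. Put 4 µL of each dilution on selective glucose and galactose plates, then leave them at 30°C for three to five days. Check that the three glucose rows match, and repeat any unevenly loaded set.

Score galactose against the empty vector, counting a shift of k dilutions as approximately 5^k-fold. If wild type is inhibited while the mutant resembles the vector, your similar protein bands let you conclude that inhibition depends on activity. If all three match, report no detectable inhibition at this expression level.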